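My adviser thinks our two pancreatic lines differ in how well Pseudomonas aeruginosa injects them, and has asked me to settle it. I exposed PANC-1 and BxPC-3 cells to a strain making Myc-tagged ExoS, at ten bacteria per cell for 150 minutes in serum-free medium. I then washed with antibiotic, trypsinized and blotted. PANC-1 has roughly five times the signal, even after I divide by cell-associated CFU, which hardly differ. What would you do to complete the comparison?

Your most useful next measurement is how many bacteria are inside each line. Cells with equal bacterial loads can internalize very different shares, even of this largely extracellular species. Trypsin cannot reach the ExoS those bacteria carry or secrete, and your CFU denominator makes no distinction between them and bacteria on the surface.

1. Alongside a fresh blot, infect chamber slides at ten bacteria per cell in serum-free medium. Stop one set at 150 minutes and another before rounding begins.
2. Apply an anti-Pseudomonas surface antibody to unpermeabilized cells. Then fix, permeabilize and stain the bacteria again with a different fluorophore. External bacteria get both labels, while internal ones get just the second. Include Myc and actin stains.
3. Record each population per cell for around 150 cells per condition, drawn from independent experiments. Look for Myc gathered around internal bacteria, which suggests they are secreting there.
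4. Divide PANC-1 by BxPC-3 for ExoS signal, internal count and external count. An internal ratio near your fivefold band ratio makes uptake the leading suspect. Expressing the band per external bacterium would not remove that contribution.
5. Redo both blot and counts for any other strain or treatment, since effectors themselves influence entry. Graph signal against internal count, and ask whether conditions that level uptake also level the bands.
6. Reprobe for RalA, which migrates more slowly once ExoS modifies it. A stronger Myc band with a weaker shift warns that the band may misrepresent ExoS reaching its substrates.

Should uptake prove minimal or alike, your adviser's interpretation is reasonable. Should the signal follow uptake, say that PANC-1 has more cell-associated ExoS together with greater internalization. The evidence for this effect is narrow and correlative, so rely on your own graph and apply no fixed correction. These data cannot say how much ExoS is still inside bacteria or rule out an added injection difference.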